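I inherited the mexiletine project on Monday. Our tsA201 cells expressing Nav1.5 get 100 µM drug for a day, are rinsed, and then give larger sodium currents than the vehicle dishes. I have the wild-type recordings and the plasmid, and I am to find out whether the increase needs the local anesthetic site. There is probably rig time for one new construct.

These currents come from channels that spent a day with drug and were recorded without it, so I may be measuring help with trafficking. My reflex is F1760A, but that residue earned its reputation in acute block. The mutant still gains current with mexiletine, and I could wrongly dismiss the whole region. Y1767A loses the gain, so I will build it first. Possibly neutral mexiletine contacts Y1767 near a fenestration without reaching F1760.

I will divide every transfection, wild type included, between drug and vehicle for 24 hours, then wash. I will record in about 15 mM sodium for voltage control, holding near −140 mV and checking full availability.

My readout is treated over vehicle peak current density, which should exceed one for wild type and sit near one for Y1767A. I need the construct-by-treatment interaction, with cells nested within transfections, and our existing variance can set the sample size.

Even a clean loss would only support binding, because the substitution might disturb folding or gating. Trafficking will need its own surface staining experiment.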